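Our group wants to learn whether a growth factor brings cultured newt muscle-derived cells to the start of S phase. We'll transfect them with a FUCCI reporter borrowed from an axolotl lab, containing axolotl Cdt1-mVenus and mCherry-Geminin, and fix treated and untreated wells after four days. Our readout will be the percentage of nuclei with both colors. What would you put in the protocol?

Add DAPI. Reporters like this can be double-positive from G2/M through mitosis as well as at G1/S, which would inflate your readout. Labs get different results, so look in your own wells for two-color early mitoses, or double-positives with twice the DNA of mVenus-only nuclei.

If you find either, first try an EdU pulse covering G2 plus M, confirming that mitoses become labeled. Score labeled double-positives as probable G2/M and unlabeled ones as G1/S. If early mitoses are mCherry-only and double-positives have near-G1 DNA, keep your planned readout.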